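A substance can be supplied rapidly and still be scarce, provided that it is removed rapidly too.

Autophagy, by which cells digest their own components, both generates and consumes the marker LC3. In highly active cells, further stimulation can make the marker dwindle. Blocking digestion in the lysosome prevents the fall and exposes the turnover.

Similarly, yeast deposit acetylated histones at repaired DNA breaks without necessarily showing more of the acetyl mark. Sirtuin enzymes probably remove it too soon, since inhibiting them uncovers a transient rise.

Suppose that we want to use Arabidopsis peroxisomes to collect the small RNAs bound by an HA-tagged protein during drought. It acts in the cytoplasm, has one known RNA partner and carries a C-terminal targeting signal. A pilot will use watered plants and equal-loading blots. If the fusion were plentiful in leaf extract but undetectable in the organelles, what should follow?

The pilot asks a surviving pool to testify to its supply, and high turnover makes such testimony too low. Import is the supply here, like LC3 formation or histone deposition, and the band is the remainder. Calling the collection system broken could end a workable project.

Tagged carriers of this kind can bring in RNA efficiently while remaining nearly undetectable in peroxisomes, even with antibodies against the carrier itself. This is known from few proteins. Degradation or export may explain it, but with the route unknown, the inhibitor strategy does not transfer. The cargo, however, can persist.

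Purify targeted and untargeted lines side by side, each from about 20 grams of fresh leaves. Establish comparable marker recovery and partner RNA in both extracts. Load more peroxisomal protein for the fusion than for the marker, and report the difference. Begin the drought experiment if replicates show the partner in peroxisomes only when the signal is present.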